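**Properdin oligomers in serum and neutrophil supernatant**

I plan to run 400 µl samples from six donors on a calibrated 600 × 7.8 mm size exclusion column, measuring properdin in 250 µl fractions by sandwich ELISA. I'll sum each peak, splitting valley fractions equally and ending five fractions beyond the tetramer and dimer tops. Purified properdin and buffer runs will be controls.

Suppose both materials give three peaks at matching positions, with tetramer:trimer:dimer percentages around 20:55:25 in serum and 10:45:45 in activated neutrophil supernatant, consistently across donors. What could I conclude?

You could conclude that both materials contain properdin eluting as tetramers, trimers and dimers, and that the activated neutrophil supernatant is shifted towards the smaller forms. Its tetramer share is about half that in serum, and its dimer share is nearly double. Trimers predominate in serum, whereas trimers and dimers contribute equally in the supernatant.

Could the way you divide the peaks create that difference? Cutting at valleys does misassign some protein where peaks overlap, and stopping five fractions out may omit a little of each tail. However, the peaks are distinguishable, elute at matching positions and are cut by the same rule, so the errors should be broadly similar in both materials. As a rough illustration, if a valley fraction held 5% of the total, giving all of it to one side instead of splitting it would move only 2.5 percentage points. Your dimer difference is 20 points. The outer limits lie 1.25 ml beyond the peak tops, which should include most of each outer peak on this column. Spillover between neighbouring peaks would also tend to blur a difference between samples. The summing rule may move the estimates by a few points, but it would not produce this consistent shift.

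Report the ratios as approximate shares of ELISA-detected properdin, which reflect protein mass more closely than numbers of oligomers. Show the six donors' paired values and the mean within-donor difference in dimer share, with its confidence interval. The purified properdin run supports the peak assignments, and the buffer run checks for background and carryover.

Because larger oligomers stabilise alternative pathway convertases more effectively, you would predict lower activity per nanogram for the supernatant properdin. A functional assay at matched concentrations would test that prediction, while the chromatography itself establishes the more dimer-rich distribution.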